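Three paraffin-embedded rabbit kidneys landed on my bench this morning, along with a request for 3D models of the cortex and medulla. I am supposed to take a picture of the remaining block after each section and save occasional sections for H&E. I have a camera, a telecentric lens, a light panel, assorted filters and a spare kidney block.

I need each frame to represent one plane, and a frontal photograph would include kidney lying beneath the wax. There is an approach from brain imaging, although its support is qualitative and kidney needs its own trial.

On the spare block, I will set the panel and camera on opposite sides, about 57° from normal, with a polarizer transmitting the s-polarized reflection. Stopping at this Brewster arrangement would probably give me crisp scratches and barely visible tissue. I will therefore edge the panel upward a few degrees, aiming it back down and touching nothing else. Among several shots of one face, I want the best separation of cortex and medulla without ghosts of deeper structures. Ghosts mean I have overshot, whereas a few scratches are acceptable.

Brain tissues can trade brightness with this adjustment, so I will assign kidney regions from H&E after clamping the panel. A short stack, corrected against a grid, must match the stains and show no smearing along depth before I cut the real specimens.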